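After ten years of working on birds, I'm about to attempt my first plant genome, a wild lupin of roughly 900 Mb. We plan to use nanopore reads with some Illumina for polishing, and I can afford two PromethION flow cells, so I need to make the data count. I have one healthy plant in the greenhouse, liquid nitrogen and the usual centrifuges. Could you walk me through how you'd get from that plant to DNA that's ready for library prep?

I'd isolate nuclei, then extract gently with CTAB, which limits chloroplast reads and pore-blocking contaminants. Nanobind's plant kit is a good alternative if purity proves difficult.

- Darken the plant for 48 hours, then freeze young leaves, reserving some for repeats.
- Grind 1 to 2 g in liquid nitrogen, suspend in cold nuclei buffer with PVP, mercaptoethanol and Triton, filter, pellet and wash.
- Lyse at 55°C, treat with RNase, extract with chloroform and precipitate. Dissolve overnight and use wide-bore tips.
- Aim for 5 to 10 µg, mostly above 40 kb, with 260/280 near 1.8, 260/230 above 2.0 and similar Qubit and NanoDrop readings.
- Save some for Illumina, then deplete short fragments.

Run one flow cell first, washing and reloading, before committing the second.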